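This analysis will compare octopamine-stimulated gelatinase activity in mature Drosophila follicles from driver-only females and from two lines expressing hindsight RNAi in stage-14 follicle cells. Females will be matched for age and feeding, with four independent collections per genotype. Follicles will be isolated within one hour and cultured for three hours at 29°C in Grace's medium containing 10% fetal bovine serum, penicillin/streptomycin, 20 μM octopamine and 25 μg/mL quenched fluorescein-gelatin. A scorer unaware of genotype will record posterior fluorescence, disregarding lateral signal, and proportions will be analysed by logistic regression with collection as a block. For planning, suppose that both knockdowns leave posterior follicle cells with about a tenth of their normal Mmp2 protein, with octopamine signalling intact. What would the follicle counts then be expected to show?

What actually lights up here? Fluorescein is released from quenching when something cuts the gelatin, so I am reading local proteolysis, with no inherent specificity for Mmp2. If Mmp2 were absent altogether, I would expect dim background, some signal at dissection injuries and an occasional posterior positive. Could Mmp1 or proteases from damaged cells fill the gap? They would have to produce a distinct posterior focus in most follicles. Octopamine-triggered activity at that site depends largely on Mmp2, and lateral signal is disregarded, so I expect only a low floor of unrelated positives.

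Serum is my next thought, since it brings both gelatinases and protease inhibitors. Its enzymes would brighten the medium diffusely and equally for all genotypes. Its inhibitors would need to suppress activity right at the cell surface, where the enzyme is concentrated, and this medium supports Mmp2-dependent follicle rupture. Neither should erase the contrast.

Could a tenth of the enzyme still make enough product in three hours to score positive? That would require normal follicles to exceed the visual threshold roughly tenfold. But cleaved fragments diffuse away, and endogenous inhibitor should weigh more heavily on a small enzyme pool. Some weak positives seem likely, but widespread saturation of the score does not.

I therefore expect both knockdowns to show substantially fewer posterior-positive follicles than the driver-only control, with odds ratios well below one. As a rough planning estimate, I would use 60–80% positive for controls and 10–30% for knockdowns. The proportion need not fall exactly tenfold, because it counts follicles crossing a threshold.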